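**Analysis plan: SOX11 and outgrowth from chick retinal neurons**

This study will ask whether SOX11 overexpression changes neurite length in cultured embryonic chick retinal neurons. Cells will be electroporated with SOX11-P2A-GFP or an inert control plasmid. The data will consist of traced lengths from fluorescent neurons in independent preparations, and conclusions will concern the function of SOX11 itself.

We will add untagged SOX11, marked by a separate reporter plasmid, and compare all three groups directly. In transfected rat cortical neurons, linking KLF6 to 2A-mCherry weakens its growth effect and can hide it. Scant evidence puts the loss at most of the gain, and its cause is unknown. Whether SOX11 in chick cells is affected needs testing, regardless of success with related genes.

If neither version differs from control, we will check expression and the assay. Unless the linked version reproduces an untagged effect with adequate precision, conclusions will rest on untagged SOX11.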